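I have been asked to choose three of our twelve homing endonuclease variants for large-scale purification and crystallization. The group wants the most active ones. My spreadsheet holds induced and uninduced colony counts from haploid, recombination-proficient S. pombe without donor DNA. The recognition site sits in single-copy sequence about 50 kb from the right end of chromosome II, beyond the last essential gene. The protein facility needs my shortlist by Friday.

I should retest at an internal site such as lys1, confirm that cutting there kills, and shortlist the variants with the lowest induced-to-uninduced colony ratio, normalized to a no-site control. At our present site, even an excellent enzyme can leave nearly everyone alive. The dispensable tip is lost, degradation runs roughly 20 kb inward to a repeat, and recombination supplies a new end without the target. Unique sequence around the cut does not prevent this. Sorting this spreadsheet could therefore mean purifying three proteins chosen by plating noise.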